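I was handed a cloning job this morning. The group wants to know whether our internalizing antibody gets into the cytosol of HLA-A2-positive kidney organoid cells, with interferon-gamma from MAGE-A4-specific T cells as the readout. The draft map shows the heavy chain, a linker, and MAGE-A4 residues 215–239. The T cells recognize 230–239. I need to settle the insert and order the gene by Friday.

What forces this protein through the cytosol before T cells see it? Nothing does. Residue 239 is the epitope's finished end, so it could load surface HLA directly and fool me.

I'll order 215–255, adding 16 native residues that block outside loading and need the proteasome to remove them. A stub under seven might never get processed. That cutoff comes from just one other epitope, so I'll also try tails of 10 and 13, then keep the strongest that signals after 18 hours at 37 °C but not after 3 hours at 4 °C.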